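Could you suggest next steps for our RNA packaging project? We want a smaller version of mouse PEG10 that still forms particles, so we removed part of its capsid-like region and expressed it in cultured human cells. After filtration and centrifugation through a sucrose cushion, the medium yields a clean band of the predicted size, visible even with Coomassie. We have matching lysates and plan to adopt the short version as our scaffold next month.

Make adoption depend on seeing particles. Even a Coomassie band shows only that plenty of protein sedimented, and vesicles carrying clumped PEG10 could produce one. This concern rests on limited experience with Gag, and its frequency for PEG10 is unknown.

Set up short PEG10, intact PEG10 and empty vector in your intended production line on several days. At each harvest, fix cells for thin-section electron microscopy. Learn what shells look like from the intact control, then inspect the short version inside cells, along the plasma membrane and outside.

Measure both fractions by the same western procedure, and express pelletable protein release as 100 × (short pellet/lysate) / (intact pellet/lysate).

If buds and free shells accompany the band, proceed to packaging tests. If you see only broad, dense membrane patches, examine the pellet by microscopy as well, since sections can miss rare particles. Protease protection is no substitute, because vesicles also shield their contents. Should neither preparation contain recognizable shells while the control does, keep the deleted region in your scaffold.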